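A faecal transfer is meant to give an antibiotic-treated mouse its donor's gut community. Total bacterial load is a poor test of this, since it rebounds within days even when nothing is transferred. Only the community's composition shows whether replacement has occurred.

Counting malaria cysts in mosquito guts is meant to predict infectiousness. At high temperatures, however, many established infections never reach the salivary glands. In each case, the measurement demands less than the claim does, and success is exaggerated.

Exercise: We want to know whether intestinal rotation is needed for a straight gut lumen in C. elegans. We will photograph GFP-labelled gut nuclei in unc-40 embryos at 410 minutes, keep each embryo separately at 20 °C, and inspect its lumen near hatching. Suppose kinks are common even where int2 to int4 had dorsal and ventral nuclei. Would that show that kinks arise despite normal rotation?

Solution: Nuclear position, like bacterial load or a cyst count, is being used to certify something it doesn't guarantee. The claim needs whole cells to have moved. Any failures admitted to the "rotated" group would make kinks seem unrelated to rotation.

In unc-40 embryos that group would consist mostly of failures. Nuclei can lie dorsal and ventral in cells that remain left and right, concealing an almost fully penetrant defect.

Classify the embryos using intestinal and general membrane reporters in contrasting colours. Reslice each ring at 395–440 minutes, placing the midlines at the ventral neurons and between the dorsal muscle quadrants. Require both boundaries to have shifted the same way, leaving a dorsal and a ventral cell. Image every eight minutes from before rotation to retain left/right identity, and analyse reversed rings as a separate class.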